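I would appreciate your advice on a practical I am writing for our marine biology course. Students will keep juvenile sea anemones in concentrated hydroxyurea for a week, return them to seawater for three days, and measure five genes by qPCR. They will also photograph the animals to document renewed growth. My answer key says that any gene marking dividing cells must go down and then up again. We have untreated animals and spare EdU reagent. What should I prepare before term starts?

Test that answer key first, since photographs cannot establish that division has restarted. In young liver fluke, growth can resume after a week of strong hydroxyurea while proliferation stays low. That evidence is limited, and anemones may differ. Run your schedule with identical EdU pulses in treated and age-matched untreated animals, before and after washout. If labelling stays scarce, the key should say that markers of dividing cells stay low. To keep the down-and-up exercise, reduce the dose or exposure, or extend the washout, until labelling both falls and returns.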